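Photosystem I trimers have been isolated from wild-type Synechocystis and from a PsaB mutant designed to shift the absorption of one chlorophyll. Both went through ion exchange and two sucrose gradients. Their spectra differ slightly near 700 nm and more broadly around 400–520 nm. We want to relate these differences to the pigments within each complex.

Run both samples through a third gentle gradient, and assign only differences that survive. The reason follows from what the cuvette contains.

By Beer's law, baseline-corrected absorbance at unit path length is A(λ) = c[P(λ) + xC(λ)]. Here c is monomer concentration, P is the absorptivity of its integral pigments, and x counts loose carotenoids per monomer, each with absorptivity C.

Carotenoids contribute little to Q, the area over 550–750 nm. Thus Q ≈ cNq for N chlorophylls of average area q. Scaling as S = NA/Q, with equal N for a pure shift, cancels concentration. Mutant minus wild type is then

ΔS ≈ (ΔP + ΔxC)/q.

One subtraction cannot separate these terms, and two gradients do not guarantee Δx = 0. A single surplus carotene contributes roughly 2% of the red maximum, rivaling a one-chlorophyll change.

Gentle repurification reduces x while preserving P, so

ΔS(before) − ΔS(after) ≈ [Δx(before) − Δx(after)]C/q.

Overlay the two differences. A carotenoid-shaped change at 350–520 nm reveals loose pigment. If the feature only shrinks, repeat until it levels off. If the red difference moves too, suspect damage or free chlorophyll. Because Δx could also resist removal, check persistent carotenoid features against structural data.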